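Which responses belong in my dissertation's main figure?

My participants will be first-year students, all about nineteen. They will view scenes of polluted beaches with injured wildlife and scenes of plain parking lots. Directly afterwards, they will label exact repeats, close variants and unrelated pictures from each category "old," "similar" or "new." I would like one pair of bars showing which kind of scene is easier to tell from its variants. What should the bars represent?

Best answer: These data support two discrimination scores, and in young adults tested immediately on negative and neutral scenes, the scores give opposite rankings. Counting "new" answers to variants favors neutral scenes, while counting "similar" favors negative ones. One pair of bars would conceal that, so draw two panels.

For the first, take each student's proportion of variants called "similar" and subtract their proportion of unrelated pictures called "similar." For the second, take the proportion of variants called "new" and subtract the proportion of repeats called "new." Do this separately for beaches and parking lots.

Add a table of all response proportions and recognition, calculated as the "old" rate for repeats minus that for unrelated pictures.

Should the panels agree, present both and draw your conclusion. Should they disagree, put "the ranking depends on scoring" in the caption, because it is still an open question which panel better represents discrimination. Your next step would then be to try a forced choice between each original and its own variant with new students. Save "better discriminated" until you have that independent evidence.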